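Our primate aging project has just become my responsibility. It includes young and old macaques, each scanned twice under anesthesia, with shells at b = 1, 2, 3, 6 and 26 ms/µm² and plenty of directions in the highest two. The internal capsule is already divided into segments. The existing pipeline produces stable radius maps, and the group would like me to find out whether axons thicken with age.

Stable maps tell me about precision only. Glia may change with age too, and their thick processes could masquerade as larger axons. My main job is therefore to get two radii from these shells and see whether they coincide, as they must for a single axonal compartment.

I will keep only segments with coherent fibers. The equations also assume that extracellular signal has died away and that pulse duration δ greatly exceeds r²/D₀, taking D₀ ≈ 2.5 µm²/ms.

First I fit each shell with spherical harmonics up to order six under a Rician likelihood. After division by the unweighted signal, the zeroth-order norm is the spherical mean (SM) and the second-order norm is the spherical variance (SV). I average these within segments, targeting an SNR of at least 100, and simulate our noise because it can lift weak SV and fake a discrepancy.

Next, a standard-model fit to b ≤ 6 gives the intra-axonal parallel diffusivity D∥. I form y = √b·SM and, separately, y = b^(3/2)·SV/(2bD∥ − 3). Each yields r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with shells 1 and 2 at b = 6 and 26. Here κ = 7γ²G²δ/(48D₀), γ being the gyromagnetic ratio and G the gradient amplitude.

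Then comes the decision. I test paired radius differences in every segment. For each animal I calculate Lin's concordance between the two profiles, plus its accuracy coefficient, which is concordance over Pearson correlation. I want no consistent offset and values near those between sessions.

If there is a gap, I sweep D₀ and especially D∥, over roughly 2.0–2.6 µm²/ms, and see whether the gap follows dispersion. Closing it with an unrealistic diffusivity does not count.

Should it persist, I will present both as effective MR radii, without crediting any age effect solely to axons. I cannot just favor SV, because it removes somas while processes still raise it, generally less than SM. That glial explanation rests on simulations, with relaxation and exchange uncertain, so I would want histology before asserting it. Agreement would support the model without proving it.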